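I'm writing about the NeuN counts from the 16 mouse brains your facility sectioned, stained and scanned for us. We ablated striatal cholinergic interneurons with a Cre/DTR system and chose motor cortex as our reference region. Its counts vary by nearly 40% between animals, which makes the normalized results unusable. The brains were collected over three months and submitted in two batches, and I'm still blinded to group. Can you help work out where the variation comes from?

Yes. The likeliest source is a staining batch or fixation difference, since NeuN weakens with prolonged fixation and dim cells drop below threshold. Stay blinded, and plot counts against batch, collection date and time in fixative.

A step between batches suggests sectioning, staining or scanning, while a drift suggests fixation or storage. If DAPI density is steady while NeuN varies, restain spare sections together with citrate retrieval, starting with the three highest and three lowest brains. If both vary, check thickness, shrinkage, atlas level and layer boundaries.

Please send the dates, fixation times and counts to compare with the processing records. Also have a colleague check for a group effect, since ChAT-Cre targets basal forebrain and some cortical neurons too. Meanwhile, striatal ChAT cell density, compared within batches, needs no cortical reference.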